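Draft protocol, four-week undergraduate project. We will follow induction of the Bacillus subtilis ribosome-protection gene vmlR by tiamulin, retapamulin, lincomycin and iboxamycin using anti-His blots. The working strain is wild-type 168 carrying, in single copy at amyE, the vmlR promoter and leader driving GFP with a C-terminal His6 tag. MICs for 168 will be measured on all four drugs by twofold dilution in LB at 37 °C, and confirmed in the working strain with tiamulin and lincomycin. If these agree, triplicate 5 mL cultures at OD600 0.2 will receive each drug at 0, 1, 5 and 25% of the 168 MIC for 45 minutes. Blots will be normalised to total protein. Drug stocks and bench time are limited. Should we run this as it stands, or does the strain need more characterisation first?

Your doses come from 168 but go onto the working strain, so the question is whether anything added at amyE could shift susceptibility without your noticing. Losing amylase should not matter in LB. The extra promoter and leader are in single copy, the native vmlR gene is intact, and the leader responds through ribosomes on its own transcript, so there is little reason to expect it to drain a regulator. One copy of GFP is also a small burden.

The construct presumably came with a selection marker, and that deserves more thought. The usual spectinomycin, kanamycin and chloramphenicol markers modify their own drugs and would leave yours alone. An erm marker would matter, because it methylates the ribosome where lincosamides bind. But that should show up as a large rise in the lincomycin MIC, which you are already checking. Could retapamulin or iboxamycin shift while both confirmation drugs stay put? Retapamulin shares its class and binding site with tiamulin, and iboxamycin is generally less affected by these resistance mechanisms than lincomycin. You have a sensitive representative of each class, so two more MICs would spend scarce stock for very little.

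Then there are the treated and untreated cultures. They may reach different densities in 45 minutes, but normalising to total protein handles the difference in biomass. Solvent carryover should be tiny at these fractions of the MIC with ordinary stocks. The drugs also inhibit the translation needed to make GFP, which could flatten the response at 25%, but the 1 and 5% doses give you points where that should be slight. Any native protein recognised by the antibody should appear in the untreated lanes too, and you are looking for a dose-dependent band of known size. Finally, twofold MICs are coarse, but your fivefold dose spacing is wider than that uncertainty.

I am fairly confident that further characterisation would not change what the student does. Run it as it stands, going on to the blots once the two planned MICs agree.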